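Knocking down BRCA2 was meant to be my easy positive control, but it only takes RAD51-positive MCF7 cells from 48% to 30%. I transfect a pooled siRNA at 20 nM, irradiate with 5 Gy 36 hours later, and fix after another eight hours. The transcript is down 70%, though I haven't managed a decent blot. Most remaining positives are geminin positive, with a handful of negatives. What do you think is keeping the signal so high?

Most likely there is still BRCA2 protein around, since 36 hours is early and 30% of the transcript can support plenty of RAD51 loading. In order, I'd consider these causes:

1. The knockdown is too short or shallow. Reverse transfect, repeat after 24 hours, and irradiate at 72 hours.
2. Some cells escaped transfection. Bright, normal foci in a subset suggest this, whereas weaker foci throughout suggest partial depletion. Check delivery with a lethal control such as PLK1 siRNA, then adjust lipid and density, as MCF7 clumps transfect poorly.
3. Background is being scored. Set your size and intensity thresholds against G1 nuclei in the shams. Your few geminin-negative positives could be background, but they may also be daughters of cells irradiated in G2/M that carried real foci through division.

Score only geminin-positive cells against a non-targeting control, because longer knockdown can shrink the S/G2 fraction and mimic success.

For the blot, BRCA2 is about 384 kDa, so use a 3 to 8% Tris-acetate gel, around 50 µg of lysate heated at 70°C, and a cold overnight wet transfer with no more than 10% methanol.

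If the signal persists, try individual validated siRNAs against BRCA2 or PALB2. RAD51 siRNA will tell you the floor of the assay.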